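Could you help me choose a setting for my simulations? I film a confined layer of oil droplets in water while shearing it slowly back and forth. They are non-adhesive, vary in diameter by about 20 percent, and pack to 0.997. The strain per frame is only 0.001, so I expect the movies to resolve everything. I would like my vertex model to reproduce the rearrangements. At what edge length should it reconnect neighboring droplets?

Begin with an edge about two junction widths long, measured between junction centers, which leaves one width of flat contact. The textbook choice leaves none. Even non-adhesive contacts can snap shut from that length between frames, so your small strain increment does not guarantee that you resolve them. With the textbook cutoff, your model will probably yield late.

First, work backward from many rearrangements, measuring flat length, junction width and center separation. Locate where the fast collapse starts, and see whether it moves when you change camera speed or shear rate.

Next, measure each movie's equatorial packing fraction φ and droplets per area ρ. Run quasistatic simulations with your size spread and strain amplitude, using ℓ = α√((1−φ)/ρ). Scan α from the classical 2.0 to about 5, keeping ℓ√ρ below 0.3 for reliability.

Finally, select the α that matches the elongation at which your real droplets yield, provided they relax faster than you shear. Compare that cutoff with your images, because my starting value is approximate and has support from only one system.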